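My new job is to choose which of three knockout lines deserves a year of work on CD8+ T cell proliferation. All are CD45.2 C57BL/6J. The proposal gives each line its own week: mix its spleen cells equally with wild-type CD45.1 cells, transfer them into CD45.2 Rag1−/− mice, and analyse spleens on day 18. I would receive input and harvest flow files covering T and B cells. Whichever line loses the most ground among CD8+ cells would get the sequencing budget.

Every knockout sits on the CD45.2 side, and that side loses anyway. With wild-type C57BL/6J spleen cells in these hosts, CD45.1 CD8+ cells are severalfold ahead by day 18. CD4+ and B cells stay level, so all three lines could look selectively defective with nothing wrong.

The separate weeks make this worse. The bias runs from around twofold to an order of magnitude, enough to decide my ranking by itself. Subtracting one constant would leave that ranking untouched. I need each week to carry its own reference.

First, I'll check our stocks by giving four or five sex-matched hosts five million spleen cells intravenously, half from each wild-type strain. I'll measure CD8+ T, CD4+ T and B cells at input and on day 18. Other lineages are no use because the host contributes its own CD45.2 cells.

Second, I'll compute L = log2[(harvest CD45.2/CD45.1)/(input CD45.2/CD45.1)] per mouse and lineage. A value of −1 means the ratio has halved. If L sits near zero and does so again on repeat, the proposed analysis can stand.

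Third, if it shifts, each week gets a wild-type littermate group sharing that week's competitor cells, host stock, sex, dose and harvest. I'll try ranking by knockout mean L minus littermate mean L. That is only right if gene and background effects multiply, so I'd like to breed the leading candidate onto CD45.1 and see whether its corrected deficit follows the genotype when the markers are reversed.

Fourth, the project is about proliferation, and a ratio can fall just as well because cells die. I'll ask for absolute counts, a division readout and a death stain before describing anything as an expansion defect.

I'm sending the schedule back with these additions, and the budget will go only to a line that does worse than its own wild-type baseline.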